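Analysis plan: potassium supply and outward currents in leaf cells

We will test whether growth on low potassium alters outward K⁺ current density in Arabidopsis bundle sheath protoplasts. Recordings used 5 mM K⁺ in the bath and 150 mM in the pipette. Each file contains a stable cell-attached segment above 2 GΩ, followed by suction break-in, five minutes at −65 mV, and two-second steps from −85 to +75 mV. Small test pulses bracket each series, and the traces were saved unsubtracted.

The holding potential would need scrutiny if the protoplasts had entered whole-cell mode without first forming a gigaseal. Negative holding then often causes inward current to build until the cell fails, and a 0 mV command is preferred for settling and between pulses. Every file here documents a stable gigaseal before break-in. We will therefore accept the −65 mV hold and perform a standard analysis.

1. We will code the files so that the analyst does not know the growth condition.
2. We will obtain capacitance, input resistance and series resistance from the test pulses. Cells will be excluded if the baseline is unstable or series resistance changes by more than 20%, and exclusions will be reported by group.
3. We will calculate the liquid junction potential from the full solution compositions and correct all voltages for it. We will also account for the voltage drop across uncompensated series resistance.
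4. We will fit a straight line to currents at voltages where the outward channels are closed, after confirming that this range is linear and shows no time-dependent gating. The extrapolated line will be subtracted as leak.
5. We will average the remaining current over the last 100 ms of each step and divide by capacitance to give density in pA/pF.
6. We will plot density against corrected voltage for each cell. The primary outcome will be density at +40 mV, interpolated between neighboring steps.
7. We will average cells within each independent protoplast preparation and compare growth conditions using those averages, because cells from one digest are not independent replicates.
8. We will report the difference with its 95% confidence interval, together with the full current–voltage curves and the numbers of cells and preparations.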